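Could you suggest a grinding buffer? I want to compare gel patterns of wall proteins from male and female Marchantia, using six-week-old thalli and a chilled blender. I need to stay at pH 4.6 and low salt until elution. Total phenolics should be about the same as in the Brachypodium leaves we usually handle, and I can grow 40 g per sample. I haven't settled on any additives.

Your fixed pH limits the choice, because a preservative is only useful if it is active in the solution you put it in. Crushed tissue begins oxidizing at once, and whatever becomes bonded to protein in those minutes tends to stay there. How badly this goes depends on enzymes and on where their substrates sit, so a bulk assay can be falsely reassuring.

Despite their similar phenolic totals, Brachypodium extracts cleanly, whereas mature Marchantia can give very dark extracts even with DTT. Phenolics retained in the walls, plentiful oxidases and the weakness of DTT in acid are probably responsible. You could lose real differences in a smear, or mistake uneven damage for a difference between the sexes.

Use 5 mM sodium acetate with 0.4 M sucrose and about 1% polyvinylpolypyrrolidone. Immediately before blending, add protease inhibitors, 20 mM DTT and 10 mM TCEP, which keeps its reducing power at low pH. Bring the mixture back to pH 4.6, as TCEP hydrochloride overwhelms so dilute a buffer. Try one sample first, expecting a light brown extract and checking for distinct bands. The TCEP must be there when the first cells break, because gel filtration cannot clear the dark material later.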